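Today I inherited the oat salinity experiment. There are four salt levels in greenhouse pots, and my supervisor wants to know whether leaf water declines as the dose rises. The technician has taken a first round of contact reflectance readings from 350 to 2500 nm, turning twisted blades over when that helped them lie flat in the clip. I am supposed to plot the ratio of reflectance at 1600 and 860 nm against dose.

Those turned blades worry me. In wheat flag leaves, flipping to the underside raises near-infrared reflectance and lowers it around 1600 nm. This ratio then falls as though water had been added, probably because of anatomy or dry matter, while the 1400 and 1900 nm bands suggest the opposite.

Oats may behave differently, so I need both faces of individual leaves at every dose. I will test face, salt and their interaction, allowing for leaf and pot. If face matters, I will standardize it or try water thickness from PROSPECT model inversion, checked likewise.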